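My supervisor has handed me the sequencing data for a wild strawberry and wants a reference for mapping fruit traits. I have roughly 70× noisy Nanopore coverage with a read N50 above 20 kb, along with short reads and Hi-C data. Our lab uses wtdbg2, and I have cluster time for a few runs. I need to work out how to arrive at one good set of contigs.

I could try some settings and keep the winner, but that assumes the losers contain nothing extra. Seeding with and without homopolymer compression can produce different gene sets and different contig ends, so two runs together may surpass either.

I will therefore run `-x ont -p 19 -k 0` and `-x ont -p 0 -k 17`, adding `-L 15000` if enough coverage survives. Before discarding anything, I need identical BUSCO analyses and a list of genes complete only in the poorer run. Their share of all genes searched approximates my maximum gain, though some will not transfer. An alignment will show whether that run also crosses gaps.

If it offers either benefit, I will give quickmerge the more complete assembly as query, with `-ml 10000` and `-l` around the other's N50. The evidence is thin and comes from an insect, so I will judge the merge against both inputs and a Flye assembly, all equally polished. I want more complete genes and longer contigs without excess size or duplication. Then I can polish, purge haplotigs and check joins with Hi-C.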